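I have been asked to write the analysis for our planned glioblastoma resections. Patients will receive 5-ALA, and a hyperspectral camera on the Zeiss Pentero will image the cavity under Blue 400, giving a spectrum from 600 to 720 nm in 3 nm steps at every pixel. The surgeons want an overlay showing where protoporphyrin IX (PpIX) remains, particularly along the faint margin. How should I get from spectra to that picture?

My instinct is to make the background fall with wavelength, as autofluorescence does. But under this lamp it can rise, possibly because white light gets past the excitation filters. A falling-only model would then fit badly and probably understate the very margin they care about.

So I'll fit each pixel by least squares as a·PpIX(λ) + photoproduct terms + b₀ + b₁(λ − 660)/60, with no restriction on the sign of b₁. Fitting the spectrum also suppresses false signal from reflections off the wet cavity.

Next, what counts as detected? One concentration cutoff won't serve, since going from 1% to 10% blood can raise the detection limit about thirtyfold. Each pixel needs its own error bar. From the design matrix A and residual variance s², I get the covariance s²(AᵀA)⁻¹, and from that the 99.99% confidence half-width h for a.

The legend must say that about half the PpIX-containing pixels near the limit will stay clear. I'll draw the overlay with opacity 1 − h/a wherever a exceeds h, and zero elsewhere.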